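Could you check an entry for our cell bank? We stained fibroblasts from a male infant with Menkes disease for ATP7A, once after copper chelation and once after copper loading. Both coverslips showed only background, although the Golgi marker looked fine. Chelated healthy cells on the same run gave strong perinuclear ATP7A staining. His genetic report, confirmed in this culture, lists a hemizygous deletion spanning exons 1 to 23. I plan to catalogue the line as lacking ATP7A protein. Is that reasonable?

Yes, catalogue it as lacking ATP7A protein.

A blank coverslip can mislead when a cell still makes ATP7A, typically from a missense allele with normal transcript. The antibody signal depends on the protein gathering in the trans-Golgi network, so a variant that spreads elsewhere can escape detection. Such a line needs a Western blot before anyone calls it null.

Your patient's deletion removes the entire coding sequence from his only copy of the gene. These cells cannot make ATP7A, so there is no dispersed pool to miss. The healthy cells show that the antibody worked, and the Golgi marker shows that the patient's cells were adequately fixed and permeabilised.

Finish the entry in the usual way. Record the deletion, the antibody and both copper conditions, and save patient and control images taken at matching exposures. Describe the result as "no detectable ATP7A, consistent with deletion of the gene". You do not need a blot or a temperature experiment to support that description. The line will also make a useful negative control for future staining.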